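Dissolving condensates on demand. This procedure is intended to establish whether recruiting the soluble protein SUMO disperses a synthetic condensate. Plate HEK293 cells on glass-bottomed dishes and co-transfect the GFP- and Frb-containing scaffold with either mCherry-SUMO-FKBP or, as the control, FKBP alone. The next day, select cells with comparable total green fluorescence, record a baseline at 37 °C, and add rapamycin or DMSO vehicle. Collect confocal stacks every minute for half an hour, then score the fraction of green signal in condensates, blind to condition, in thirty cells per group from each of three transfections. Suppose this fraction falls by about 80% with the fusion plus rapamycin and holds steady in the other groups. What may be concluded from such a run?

The control lacks mCherry as well as SUMO. At about 27 kDa, mCherry is more than twice the size of SUMO and is itself highly soluble, so rapamycin attaches both to the scaffold. Added soluble bulk is precisely how SUMO is expected to weaken condensation, and mCherry could plausibly produce much or all of the 80% fall. The controls exclude rapamycin, FKBP binding and the unrecruited fusion as sufficient causes, but cannot separate these two passengers.

The run shows that recruiting the whole fusion disperses the condensates. Before crediting SUMO, test mCherry-FKBP and SUMO-FKBP without a fluorescent protein at matched expression. Dispersal by the latter would establish that recruiting SUMO is sufficient.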